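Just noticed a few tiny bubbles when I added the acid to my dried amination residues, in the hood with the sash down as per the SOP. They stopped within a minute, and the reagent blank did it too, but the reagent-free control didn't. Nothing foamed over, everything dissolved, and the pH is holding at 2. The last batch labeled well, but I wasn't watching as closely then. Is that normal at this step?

Yes, that's normal. Acid destroys the leftover borohydride-type reductant and releases a little hydrogen. Your controls fit that nicely: the blank had reagent and bubbled, while the reagent-free control didn't. The last batch very likely did the same unnoticed.

With everything dissolved, nothing lost to foaming and the pH holding at 2, you can carry on with the cleanup after the SOP's standing time. The amount of fizz says little about how well the labeling went, so there's no reason to repeat anything.

If your reductant is cyanoborohydride, acidification also releases HCN, which can remain in solution after the bubbling stops. Keep the vials loosely capped in the hood, do the cartridge loading and rinses there too, and collect the effluent as cyanide-containing waste according to your SOP.

For the next batch, add the acid dropwise with some headspace, and note in the SOP that brief bubbling is expected. If a vial ever keeps fizzing or its pH creeps up, give it more time and a little more acid before loading, since gas in the cartridge disrupts the flow.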